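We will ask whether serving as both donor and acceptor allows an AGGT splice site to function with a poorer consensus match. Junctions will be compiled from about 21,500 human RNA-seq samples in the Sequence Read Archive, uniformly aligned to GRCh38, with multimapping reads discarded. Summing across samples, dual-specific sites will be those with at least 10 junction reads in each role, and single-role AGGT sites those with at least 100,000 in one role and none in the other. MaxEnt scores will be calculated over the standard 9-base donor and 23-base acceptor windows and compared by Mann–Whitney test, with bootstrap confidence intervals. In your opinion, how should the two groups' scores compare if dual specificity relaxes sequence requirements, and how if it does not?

Let's put the two thresholds side by side. Ten reads across 21,500 samples is about one read per 2,000 samples, while 100,000 is roughly five per sample. The entry requirements differ ten-thousandfold, so we are comparing sites that may hardly ever be used with established sites in well-expressed genes.

Does that matter for MaxEnt? If a reasonably expressed gene contributes a million junction reads, an error rate of one in 100,000 supplies our ten. At this depth, cryptic splicing and occasional misalignment clear the threshold easily, and discarding multimappers does not remove splicing noise. Many dual sites will be ordinary sites with a trace of the opposite role, or weak in both roles. Cryptic sites typically score several bits below established ones, roughly as much as or more than any plausible relaxation. The shared AGGT fixes only four bases, leaving the rest of the donor and the polypyrimidine tract free to vary.

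Meanwhile, demanding zero opposite-role reads against 100,000 makes our comparison group exceptionally clean. Mann–Whitney tests and bootstrapping will only measure this selection effect precisely.

So we expect dual-specific sites to score lower under both hypotheses, particularly in their minor role, and that result would not demonstrate relaxation. We should apply the same thresholds to both groups, then compare donors with donors and acceptors with acceptors, matched for read support and fractional usage in that role. Relaxation predicts that dual sites still score lower at matched usage, including those well used in both roles. Without relaxation, the gap should largely disappear.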